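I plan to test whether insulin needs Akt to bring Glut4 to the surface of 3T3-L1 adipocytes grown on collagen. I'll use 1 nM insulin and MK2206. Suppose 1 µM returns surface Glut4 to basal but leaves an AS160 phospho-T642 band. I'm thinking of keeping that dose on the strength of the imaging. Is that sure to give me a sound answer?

Choose the lowest dose that returns translocation to basal. In these cells, T642 phosphorylation can persist after translocation stops, so chasing the band can overdose. Labs differ on this, so titrate both readouts once yourself.

But no, imaging alone doesn't guarantee your answer, because your claim depends on Akt specificity. Confirm that drug-resistant Akt2-W80A restores translocation at your dose and leaves it unchanged without drug. Don't assume it resists more than 1 µM. If rescue fails, check expression and try less drug. If it succeeds, keep the dose despite the band.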